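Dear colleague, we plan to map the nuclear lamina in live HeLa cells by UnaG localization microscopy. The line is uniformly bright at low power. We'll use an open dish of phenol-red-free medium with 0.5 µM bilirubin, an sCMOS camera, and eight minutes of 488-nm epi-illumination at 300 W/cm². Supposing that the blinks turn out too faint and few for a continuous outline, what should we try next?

Most people would blame poor expression, but a uniformly bright line has plenty of label.

I would look at what ends each blink. When light and oxygen together extinguish an emitter, plentiful oxygen cuts short its output, and some flashes never clear the detection threshold. More light mainly brings the end sooner. Your open dish supplies that oxygen, and the bilirubin inside UnaG is what gets oxidized. A gappy outline could therefore persuade you to abandon a perfectly good cell line.

Try an oxygen scavenger next, and keep the bilirubin. You might expect this to stop the blinking, but UnaG goes on cycling, with bright periods about five times longer and more photons in each. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, to absorb the acid that the enzyme makes. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and your bilirubin. Compare photons per event with a dish lacking the enzymes, which should give clearly fewer.

The mixture also shields Cos7 cells at your intensity, probably because fewer reactive oxygen species form. HeLa may benefit too, but check by following intracellular movement, shape and viability staining in illuminated and unilluminated cells for several hours, restoring growth medium once the acquisition ends.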